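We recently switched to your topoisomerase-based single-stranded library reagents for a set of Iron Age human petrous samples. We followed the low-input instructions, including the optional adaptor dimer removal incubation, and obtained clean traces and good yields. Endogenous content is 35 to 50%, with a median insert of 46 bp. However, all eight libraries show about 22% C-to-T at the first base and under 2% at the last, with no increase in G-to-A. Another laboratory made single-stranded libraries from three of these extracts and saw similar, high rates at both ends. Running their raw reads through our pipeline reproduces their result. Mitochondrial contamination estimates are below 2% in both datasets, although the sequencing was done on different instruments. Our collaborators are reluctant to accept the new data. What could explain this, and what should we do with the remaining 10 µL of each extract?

The likeliest explanation is that our optional dimer removal incubation erased the 3′ damage signal. Your 5′ damage, short inserts and low contamination support authenticity, as do the other laboratory's libraries. No rise in G-to-A is expected with single-stranded preparation.

There are three possibilities to separate:

- The incubation uses UDG and APE 1 to cut dimers at a uracil in the first adaptor, but these also attack deaminated cytosines in your DNA. The copied strand is no safeguard, because it only gains the second adaptor by fill-in after digestion. Yield and mapping can look normal, and why 5′ damage survives is unclear.

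- Less likely, adaptor attachment may disfavour molecules with uracil at the 3′ end, which would require another library method.

- Leftover adaptor bases or overtrimming could hide the true end, even though your pipeline handles the other reads correctly. Check this before using any extract by inspecting raw read junctions and plotting merged reads without soft clipping. The instrument itself is an unlikely cause.

Keep most of the extract frozen. From one or two of the shared samples, use 2 µL as before and 2 µL without either enzyme, alongside a blank. For the untreated libraries and blank, use an HPLC-purified, 5′-phosphorylated first adaptor with a dSpacer (a stable abasic analogue) replacing the uracil. This still suppresses dimers, though less well at very low input. Keep the five-minute fill-in at 72°C and amplify with a uracil-tolerant polymerase.

A few hundred thousand reads each will do, and the untreated libraries should show C-to-T at both ends. If both preparations remain asymmetric, use a splinted ligation method such as ssDNA2.0 or the Santa Cruz Reaction wherever damage at both ends is required.

You probably won't need to remake all eight. Show your collaborators that haplotypes agree between laboratories, and that population results hold using only reads with 5′ damage. Avoid contamination models that assume both ends are damaged.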